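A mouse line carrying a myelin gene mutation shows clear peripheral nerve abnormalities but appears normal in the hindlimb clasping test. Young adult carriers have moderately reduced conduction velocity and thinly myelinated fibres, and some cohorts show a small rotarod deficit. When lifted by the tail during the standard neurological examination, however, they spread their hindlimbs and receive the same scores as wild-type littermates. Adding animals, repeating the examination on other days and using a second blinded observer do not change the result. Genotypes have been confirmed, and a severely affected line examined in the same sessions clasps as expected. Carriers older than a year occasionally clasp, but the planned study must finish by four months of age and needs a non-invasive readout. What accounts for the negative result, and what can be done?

The likeliest explanation is that the standard lift is too brief for a neuropathy this mild. Mildly affected mice can keep their hindlimbs spread for a minute or two and only gradually close them, possibly through fatigue, while most wild types stay spread. A lift of 10 to 30 seconds catches your severe line, but further short repeats are unlikely to reveal the carriers.

With ethical approval, film one continuous six-minute suspension from a fixed support, belly to the camera, stopping for distress. Blind to genotype, measure the angle between the hindlimbs at 1 to 2 and 4 to 5 minutes, since clasping scores can miss gradual narrowing. Compare the late angle with wild-type littermates. The timing may differ in your line, so also plot each minute.

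Back this up with conduction and a more demanding behavioural test.

- Conduction can be measured repeatedly under brief isoflurane, for example at 8, 12 and 16 weeks. Stimulate at the sciatic notch and ankle, record from the foot muscles, and report velocity, distal latency and amplitude. Keep the body at 37°C and the limb warm, because cooling slows conduction. Fine needles are minimally invasive, and surface electrodes are an option if needles are excluded.
- Beam walking is my first choice if anaesthesia is also excluded. Train for two or three days on a 12 mm beam, then film three crossings of a 6 mm beam about 80 cm long. Count hind foot slips blind to genotype, as these often change before crossing time does.
- A horizontal ladder with irregular rungs is a good alternative if the beam proves too easy. Gait analysis can also help, provided you compare animals at similar speeds.
- Hindlimb grip strength and grid hanging are cheap additions, but may remain normal while muscle innervation is intact.

Pilot the long suspension, beam and ladder in about 12 mice per genotype at the intended endpoint age, balancing sex and recording weight, then size the study around the best measure. If none separates the groups, rely on conduction and confirm with g-ratios and axon counts from nerves collected at the end. Report the suspension time with any negative clasping result.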